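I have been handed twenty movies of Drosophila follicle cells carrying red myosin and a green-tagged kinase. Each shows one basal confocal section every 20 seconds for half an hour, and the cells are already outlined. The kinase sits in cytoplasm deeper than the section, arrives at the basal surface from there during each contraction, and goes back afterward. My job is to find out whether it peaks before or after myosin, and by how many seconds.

I would normally average each channel over the basal outline, an approach whose flaw is that it cannot see protein moving within the plane. That matters for myosin phosphatase in these cells, which gathers at the myosin patch while its basal total hardly changes. Gains cancel losses, so it needs a small region on the patch, compared with the whole cell.

Could that cancellation happen here? This kinase comes from deeper cytoplasm and returns there. Each arrival adds to the basal total, and no other part of the surface has to dim to supply it. The existing outlines will do.

I will extract whole-cell means for both colors, correct bleaching, and divide each trace by its mean. The first autocorrelation peak after zero lag gives me the period. Then I will compute C(τ) = corr[myosin(t), kinase(t + τ)] and find its maximum, where negative τ means the kinase leads. I will report the delay and its spread across egg chambers, noting the 20-second frame interval.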